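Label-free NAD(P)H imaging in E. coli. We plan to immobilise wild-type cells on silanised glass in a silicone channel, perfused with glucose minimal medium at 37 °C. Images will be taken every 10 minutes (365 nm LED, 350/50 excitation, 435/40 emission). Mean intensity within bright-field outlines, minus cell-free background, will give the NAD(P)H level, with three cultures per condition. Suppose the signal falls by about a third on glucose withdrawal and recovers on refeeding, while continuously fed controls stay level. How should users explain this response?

I'll begin with what the camera detects, which is light between about 415 and 455 nm excited near 365 nm. Reduced NADH and NADPH absorb there and emit broadly around 460 nm, whereas their oxidised forms are essentially dark. The signal should therefore respond to how much of these pools is reduced.

Could flavins dominate instead? They do absorb this ultraviolet light, but they emit around 525 nm, with very little below 470 nm, so the filter rejects almost all of it. They would need to be overwhelmingly brighter than NAD(P)H to matter. They also generally fluoresce more when oxidised, so starvation should tend to raise their signal. Other blue emitters, such as pteridines, may contribute a baseline, but a steady baseline would only make the fractional fall look smaller.

What would I see if NAD(P)H did not respond at all? I would expect a nearly level trace. Bleaching or drift would also affect the fed controls and would not reverse on refeeding. Glucose itself is not fluorescent, and changes in the medium are subtracted. Starved cells can change shape somewhat, but losing a third of the mean intensity through geometry would need a large, reversible change that would be obvious in bright-field.

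I do need some care with the magnitude, because protein binding alters NAD(P)H brightness. A shift in binding could contribute, but the direction and reversibility are just what a change in substrate supply predicts.

I would tell users that glucose withdrawal cuts the supply of reducing equivalents from glycolysis, the pentose phosphate pathway and the TCA cycle, while respiration and other reactions keep oxidising them. Reduced NAD(P)H therefore falls, and refeeding restores it. They should report a reversible drop of about a third in combined NAD(P)H autofluorescence, without treating that as an exact concentration change or a measurement of the NADH/NAD⁺ ratio.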